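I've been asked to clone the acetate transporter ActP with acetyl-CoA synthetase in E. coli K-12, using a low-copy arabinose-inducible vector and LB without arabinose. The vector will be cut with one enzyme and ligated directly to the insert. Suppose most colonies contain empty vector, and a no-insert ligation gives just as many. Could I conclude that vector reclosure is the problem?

Uptake plus activation, supposedly switched off, makes me hesitate, since residual expression can have real effects. In plant cells, an uninduced auxin gene can leak enough to promote growth. With benzoate, leakage and traces in rich medium apparently trap CoA, so that correct clones go missing unless a consuming enzyme is included.

But trapping requires a thioester that the host cannot use. Mine is acetyl-CoA, which central metabolism consumes constantly, releasing CoA. The consumer is already there.

So yes, I would take the no-insert control at face value. I'd dephosphorylate the vector, repeat the ligation with the same two-gene insert, and screen on LB as usual.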